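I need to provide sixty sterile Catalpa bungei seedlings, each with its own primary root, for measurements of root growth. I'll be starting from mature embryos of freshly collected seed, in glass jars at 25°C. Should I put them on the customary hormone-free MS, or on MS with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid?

I'm about to trust a default medium with a particular species, and defaults for redirecting development don't always transfer. These very embryos show it. The usual induction mix, 2,4-D with little cytokinin, gives brown callus that dies, for no established reason. My second option gives green, compact callus instead, which can turn embryogenic after transfer to DKW medium and back to MS.

But that difficulty arises when hormones are used to induce callus, and I want seedlings. Each embryo already has root and shoot meristems and only has to germinate. There is no induction step to go wrong, and no 2,4-D in the jar. Adding that much cytokinin would encourage callus and inhibit the roots I'm meant to deliver. I'll use hormone-free MS as usual.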